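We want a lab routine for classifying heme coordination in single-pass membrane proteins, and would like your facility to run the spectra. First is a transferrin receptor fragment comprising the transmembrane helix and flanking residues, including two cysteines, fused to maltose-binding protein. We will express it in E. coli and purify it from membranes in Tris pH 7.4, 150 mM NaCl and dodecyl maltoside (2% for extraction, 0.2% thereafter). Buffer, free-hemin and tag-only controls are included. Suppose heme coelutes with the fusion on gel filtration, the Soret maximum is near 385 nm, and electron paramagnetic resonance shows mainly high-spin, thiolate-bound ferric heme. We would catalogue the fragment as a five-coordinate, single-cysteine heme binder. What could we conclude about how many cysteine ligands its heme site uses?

Let's see what it takes to get from those spectra to that catalogue entry. The heme has to belong to the fragment, the spectra have to identify its ligands, and the site has to survive purification intact.

Heme partitions into detergent micelles, so coelution alone is weak, but your free-hemin and tag-only controls address that. Mature maltose-binding protein has no cysteine and your buffer contains no thiol, so thiolate ligation points to the fragment. A Soret near 385 nm with a high-spin thiolate signal also fits five-coordinate heme well. Two thiolates should give low-spin iron and a split Soret, near 370 and 450 nm. So I'd accept one cysteine per iron for most of the heme in the tube.

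But is that the site the fragment forms in a membrane? Having two cysteines makes it sound as though it had the chance to use both and declined. Yet axial ligands must reach opposite faces of the porphyrin, which is difficult for nearby residues on one helix. A single-pass protein could more readily sandwich heme between two helices, each donating a cysteine, and the full receptor is a dimer. The ligand count could therefore depend on the fragments staying together.

Would they? Your 0.2% dodecyl maltoside is about 4 mM, over twenty times its critical micelle concentration. That gives roughly 30 µM micelles, and ten times more during extraction, so weakly associated helices could well disperse. A two-cysteine site pulled apart this way could leave heme on one chain, still coeluting and giving exactly your spectra. None of the controls would notice, and elution volume won't reliably count chains with a large tag and a micelle attached. I don't know that this happens, but nothing here excludes it, and as a routine it could misclassify one protein after another.

So you could conclude that the predominant species in 0.2% detergent has one cysteine ligand, while the membrane site might use one or two. Before cataloguing it, I'd repeat both spectra after reconstitution into liposomes, with many copies per vesicle and no more than one heme per two chains, since excess heme could favour single ligation. A split Soret with a low-spin bis-thiolate signal would indicate two cysteines, while unchanged spectra would support your single-cysteine entry.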